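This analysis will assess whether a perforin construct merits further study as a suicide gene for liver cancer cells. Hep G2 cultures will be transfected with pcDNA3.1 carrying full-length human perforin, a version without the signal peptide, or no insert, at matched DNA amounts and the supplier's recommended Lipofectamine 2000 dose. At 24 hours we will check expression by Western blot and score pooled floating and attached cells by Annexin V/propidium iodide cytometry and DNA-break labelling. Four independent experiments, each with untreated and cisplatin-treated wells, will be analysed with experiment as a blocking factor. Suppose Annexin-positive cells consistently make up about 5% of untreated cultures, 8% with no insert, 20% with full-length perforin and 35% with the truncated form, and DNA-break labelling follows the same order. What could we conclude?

Annexin V binds accessible phosphatidylserine, which it can reach either on an apoptotic cell's surface or through a damaged membrane. With a pore-forming protein, some positives could therefore be lysed cells, and DNA breaks can also accompany necrosis. An increase in the Annexin-positive, propidium-negative population would support apoptosis. Either route kills the cell, however, so this affects the description more than the case for a suicide gene.

We should also ask what you would see if perforin were harmless. The empty vector puts the cost of lipid and DNA at about three percentage points, but it does not reproduce the burden of making an extra protein. That burden would have to supply a further 12 and 27 points. As a rough expectation, an innocuous protein adds only a few in 24 hours, and since only some Hep G2 cells will be transfected, your excess represents substantial killing among those expressing the construct. Generic overexpression is an unlikely explanation, although an irrelevant-protein control would be useful in the follow-up.

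You could conclude that both constructs kill Hep G2 cells, with features consistent with apoptosis, and that the version lacking the signal peptide is more effective under these conditions, at 35% versus 20% against an 8% background. It merits further study. The Western blot will help you judge whether its advantage reflects greater abundance, while the killing mechanism and selectivity over normal hepatocytes remain questions for the next experiments.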